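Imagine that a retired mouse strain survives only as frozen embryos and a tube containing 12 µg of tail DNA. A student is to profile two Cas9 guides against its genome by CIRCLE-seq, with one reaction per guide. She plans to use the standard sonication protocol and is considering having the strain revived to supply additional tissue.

Circle yield from tail DNA depends strongly on the fragmentation workflow.

**1. Would her planned preparation suffice?**
No. Sonication calls for 25 µg per 250 ng of circles, so two reactions need 50 µg, and even that can fall short.

**2. What should she change?**
She should fragment enzymatically to 300 bp with KAPA HyperPlus, which needs as little as about 3.5 µg per reaction.

**3. Should she revive the strain first?**
No. She should pilot the kit on 3.5 µg and, with at least 250 ng of circles, proceed using the archived DNA.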